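Can an active reagent leave no trace? A peptide that frees a sodium channel from its anchoring protein seems inert in resting sensory neurons, but reduces their conductance after sensitization. Anchoring probably becomes important only when extra channels reach the surface. In general, interference shows most readily in a system already under demand.

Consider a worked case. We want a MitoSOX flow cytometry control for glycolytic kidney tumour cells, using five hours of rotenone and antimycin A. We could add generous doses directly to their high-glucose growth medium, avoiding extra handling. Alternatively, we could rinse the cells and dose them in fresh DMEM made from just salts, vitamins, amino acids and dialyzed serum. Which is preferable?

The first option disturbs one process while leaving its backup fully supplied, so compensation may hide the disturbance. Fed cells correspond to resting neurons, and the inhibitors to the peptide. Here, though, demand comes from taking something away: glucose, which probably sustains ATP and antioxidant defenses. Leaving it in could make a functioning assay appear dead.

Prefer the second option, which omits glucose. Even high doses may scarcely lift MitoSOX in fed cells, whereas inhibition plus withdrawal can yield a large rise that neither achieves separately. After two warm PBS rinses, apply 0.5 µM rotenone and 100 µM antimycin, also trying 1–10 µM. Stain with 5 µM MitoSOX for 30 minutes. Since laboratories disagree, verify the choice in the first run by testing vehicle and inhibitors both with and without glucose.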